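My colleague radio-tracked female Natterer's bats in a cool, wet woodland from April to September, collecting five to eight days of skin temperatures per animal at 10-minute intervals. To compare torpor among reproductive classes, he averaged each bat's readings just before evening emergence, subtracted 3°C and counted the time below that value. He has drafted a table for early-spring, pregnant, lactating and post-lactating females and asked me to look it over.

The table needs recalculating, because it assumes that a departing bat has warm skin. At a site like this, some never register warmth before leaving. Their cutoffs will be too low and their torpor undercounted, most likely in the early-spring and post-lactating classes. The mode shares this weakness when bats stay cold for days.

I recommend pooling each female's valid, calibrated readings and subtracting 3°C from their 80th percentile. He should then sum bouts of two or more consecutive lower readings from final return to emergence, or midnight to midnight for bats that stay in, excluding days with over 60 minutes missing.

Crucially, he must plot each percentile and cutoff against the trace and compare classes. Unless more than about a fifth of readings are warm, this anchor also fails. Females with cutoffs in the twenties, or long cold spells scored as normal, should remain in the table with durations labelled as lower bounds.

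The rule lacks physiological validation, so he should also try a higher percentile, other margins and omitting those females, and check class differences against daily minima.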